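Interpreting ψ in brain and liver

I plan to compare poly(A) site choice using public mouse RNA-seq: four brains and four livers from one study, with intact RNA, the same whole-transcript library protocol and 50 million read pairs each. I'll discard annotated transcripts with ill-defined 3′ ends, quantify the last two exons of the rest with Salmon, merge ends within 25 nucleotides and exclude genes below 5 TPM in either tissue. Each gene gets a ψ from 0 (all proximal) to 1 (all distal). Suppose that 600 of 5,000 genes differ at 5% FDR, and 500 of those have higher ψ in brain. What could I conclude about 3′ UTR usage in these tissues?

Consider what one of these mRNAs goes through. It is cleaved and polyadenylated in the nucleus, exported, and then survives for minutes to hours or longer, depending partly on its 3′ UTR. Lysis stops that life, and its end stays where the cell put it. Decay during dissection or handling could skew coverage, but it would need to differ consistently between tissues, which is unlikely with intact RNA and one protocol.

Next the molecule is fragmented, and most pieces lose any connection to its end. You might worry that this leaves too little information about site choice. However, a long isoform yields fragments from its extension that a short one cannot, and Salmon weighs those against the shared sequence. Closely spaced sites are resolved poorly, but at this depth, with your expression and annotation filters, well-separated sites are measurable. Sequence-related biases should be much the same in both tissues. They can shift absolute ψ, but are very unlikely to create hundreds of differences with a five-to-one direction.

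The molecule also had to survive until harvest to be counted. A long isoform could be more abundant in brain because it is made more often or because it lasts longer. Either effect could be substantial, so this limits what you can say about mechanism while leaving the abundance difference intact.

You could conclude that about 12% of the tested genes differ in relative 3′ end usage, and that about 83% of those favor more distal ends in brain. This fits the well-established tendency of neurons to express longer 3′ UTRs. Describe it as steady-state usage of annotated sites in bulk tissue, among genes expressed in both organs. Report the sizes of the ψ changes, and separate tandem sites from alternative last exons, since only the former directly mean lengthening of the same UTR.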